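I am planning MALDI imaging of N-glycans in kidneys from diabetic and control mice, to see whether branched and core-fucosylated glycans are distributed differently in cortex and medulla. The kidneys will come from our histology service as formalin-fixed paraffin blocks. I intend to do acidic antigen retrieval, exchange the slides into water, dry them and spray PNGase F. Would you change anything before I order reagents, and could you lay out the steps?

A released-glycan image shows only what the enzyme can cut from the proteins in the section, so the enzyme and preparation have to suit the tissue. Many plant N-glycans carry core α1,3-fucose, which blocks PNGase F. In soybean nodules, drying the slides straight from acidic retrieval and using the acid-loving PNGase H+ gives more compositions than your procedure would. Those nodules also give no identifiable glycans when cut fresh-frozen, although labs report differing results, so someone working on plants should compare frozen and fixed sections first.

Your tissue is mouse kidney. Mammalian core fucose is α1,6-linked, which PNGase F accepts, and this enzyme does not need an acidic section. Your samples will also already be fixed and embedded, so the standard procedure fits.

1. Cut sections about 5 µm thick onto slides suited to your instrument, putting diabetic and control tissue together on each slide.
2. Warm the slides at 60°C for an hour, dewax in xylene and rehydrate through graded ethanol to water.
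3. Steam for 30 minutes in citraconic buffer near pH 3.
4. Cool the slides, gradually exchange the buffer for water, and dry them in a desiccator.
5. Spray PNGase F at 0.1 mg/mL and 25 µL/min for 15 passes. Mask one spare section as a control without enzyme.
6. Incubate in a humid chamber at 37°C for two hours.
7. Dry the slides, spray CHCA matrix and acquire images in positive-ion mode.
8. Assign compositions by accurate mass, and confirm that the peaks are absent from the control. Use fragmentation where you need to distinguish core from antennary fucose.
9. Remove the matrix, stain with hematoxylin and eosin, and outline cortex and medulla. Compare normalized regional intensities with each mouse as one replicate.

Order the PNGase F, keep the water exchange and run the kidneys as you planned.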